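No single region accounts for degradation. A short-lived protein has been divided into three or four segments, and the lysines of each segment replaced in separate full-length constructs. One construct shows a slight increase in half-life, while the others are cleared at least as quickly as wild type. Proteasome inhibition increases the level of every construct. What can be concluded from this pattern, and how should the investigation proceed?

The likeliest explanation is redundancy: the ligase uses whichever lysines remain within reach. The pattern supports proteasome-dependent turnover but does not rule out an important lysine in any segment. Several substitutions in a folded domain can sometimes hide a stabilizing one, possibly by impairing folding. Nor does it exclude a single degron, because replacing lysines can leave the recognition site intact. Treat the slight increase as unproven until it holds in three independent chases.

Next, replace every lysine with arginine in one construct, using a lysine-free tag or none. Compare it with wild type in a cycloheximide chase, with and without the E1 inhibitor TAK-243 (1 µM, added about an hour earlier). Because this construct risks the same masking, also mutate the best candidates singly and as one small set, including those from negative segments. Choose by observed ubiquitination, or failing that by conservation and exposure. Compare starting levels too: a low one makes a negative result especially uninformative, though a normal one does not exclude masking.

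If the lysine-free protein is stable, restore each segment's lysines separately to find which are sufficient for degradation, starting with the weak hit.

If it remains unstable but TAK-243 protects it, consider misfolding caused by the substitutions, which could also explain any faster-clearing mutants. Check activity and solubility, and restore buried lysines. If folding is intact, test for N-terminal ubiquitination by changing the N terminus, and for serine, threonine or cysteine linkages by the sensitivity of conjugates to mild alkali or reducing agent.

If TAK-243 protects neither protein despite depleting ubiquitin conjugates, suspect ubiquitin-independent degradation through a disordered region.

In parallel, fuse each wild-type segment to GFP to locate a transferable degron. Mutating that motif often stabilizes a protein with far fewer substitutions.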